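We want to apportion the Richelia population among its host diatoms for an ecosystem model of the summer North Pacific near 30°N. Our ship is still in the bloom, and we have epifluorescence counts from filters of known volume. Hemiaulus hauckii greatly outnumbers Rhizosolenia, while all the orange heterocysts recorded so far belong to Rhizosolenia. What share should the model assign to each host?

Each host contributes N × p × h heterocysts per litre, where N is hosts per litre, p is prevalence and h is mean heterocysts per occupied host. Filters record this product multiplied by detectability. In H. hauckii here, detectability can approach zero despite almost universal occupancy, because membranes hide red-fluorescing Richelia.

Therefore, take only its N from filters. Measure p and h in live netted cells, counted and then gently crushed on glass, recognising red or orange trichomes by their terminal heterocysts. With R as the directly counted Rhizosolenia heterocysts per litre, the H. hauckii share is Nph ÷ (Nph + R).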